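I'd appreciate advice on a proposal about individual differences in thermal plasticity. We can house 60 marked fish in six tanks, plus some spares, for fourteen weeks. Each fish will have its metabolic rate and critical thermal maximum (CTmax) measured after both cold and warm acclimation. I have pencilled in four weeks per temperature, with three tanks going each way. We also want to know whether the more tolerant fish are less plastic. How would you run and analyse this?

The change that matters most is the schedule. After warm acclimation and testing, a month of cold can leave CTmax around 1°C too high and metabolism too low, while prior cold has no evident effect on warm values. Sending tanks both ways only halves that bias, and it creates differences between fish that resemble individual plasticity.

1. Because individuals are your focus, run them all cold first, then warm for about four weeks. Retest some constant-temperature controls alongside them to detect effects of time and repeated trials.
2. If you must keep both orders, spend your spare weeks on the warm-to-cold leg, starting with six to eight. Look for a plateau in spares with the same history, using new individuals at each check.
3. Measure metabolism before CTmax, and keep warm CTmax trials ahead of cold measurements to a minimum. Letting some warm-first fish skip that trial helps separate heat hardening from slow acclimation.
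4. With both orders, fit `trait ~ temperature * order + log(mass) + sex + (1 | fish) + (1 | tank)`, with metabolic rate logged. Do not add period, as it is interchangeable with the interaction.
5. Obtain an order contrast and confidence interval at each temperature. A gap confined to the cold suggests warm carryover, in which case take the mean temperature effect from period one.
6. Score CTmax plasticity as warm minus cold, and mass-corrected metabolic plasticity as log2(warm/cold). Compare fish within each order and confirm that your conclusions hold in both.
7. Model the cold and warm variances separately if they differ. Even independent readings give R² = Var(cold)/[Var(cold) + Var(warm)] between the change and the cold value, so that correlation alone cannot establish your trade-off.

This advice is reasoned from a single species, with time effects not ruled out, and the precautions have not been validated. Your controls and plateau checks will show how well it fits your fish.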